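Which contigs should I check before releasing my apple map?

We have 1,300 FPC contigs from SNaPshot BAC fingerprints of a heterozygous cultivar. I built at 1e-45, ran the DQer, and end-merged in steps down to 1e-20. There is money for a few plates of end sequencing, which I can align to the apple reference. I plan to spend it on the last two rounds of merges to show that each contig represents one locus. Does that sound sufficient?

You could report a clean map while missing its chimeras. False joins with strong band sharing can form in the initial build, before any merging. Your DQer run only retried contigs at tighter cutoffs, so contigs full of questionable (Q) clones may still be there.

Sort the final contigs by Qs divided by clone count. Give most of your wells to those above about 20%, or double your average, skipping tiny ones with a single Q. Any that also have markers from different linkage groups go first. Save some wells for other marker conflicts, late merges and random low-Q contigs.

Sequence clones along each contig and mask repeats. Trust only uniquely placed, properly oriented end pairs spanning at most about two mean insert lengths. Call a chimera when at least two clones hit one chromosome and at least two hit another, and watch for distant clusters within a chromosome.

Surviving a 1e-60 rebuild does not clear such a contig. Cut it where the anchors indicate, never on Qs alone.

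Experience varies between labs, so check whether your Q-rich set really fails more often than the random set. If it doesn't, search more widely.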